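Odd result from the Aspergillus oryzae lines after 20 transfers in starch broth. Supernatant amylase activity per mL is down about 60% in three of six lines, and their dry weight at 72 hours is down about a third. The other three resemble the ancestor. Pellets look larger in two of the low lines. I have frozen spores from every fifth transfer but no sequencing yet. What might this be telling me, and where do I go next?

My best bet is that reduced growth and altered morphology explain part of the drop, with a possible real fall in secretion. Activity at 40% from two thirds of the biomass is still about 40% lower per gram.

- Larger pellets restrict oxygen and nutrient access, which could explain two lines. Compare them with the ancestor as dispersed cultures, using talc microparticles if needed, and see whether the gap closes.
- Low producers may have spread by using sugar released by their neighbours, which could also lower dry weight. Test about ten single-spore isolates per line. Cheats should do poorly alone on starch, grow normally on glucose and gain frequency when mixed with the ancestor. Mixtures do not always yield less, so if you find cheats, check several ratios and starch concentrations.
- General degeneration or adaptation to your transfer routine could lower both traits. Poor growth on glucose too, or altered sporulation, would point this way.

First, revive all six lines and the ancestor, and grow triplicates from equal spore counts on starch and glucose. Measure activity, dry weight, pH and residual starch at 24, 48 and 72 hours, then on until dry weight plateaus, since the low lines may simply be slower. Activity that rises and then falls suggests proteolysis or acid inactivation.

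Then use the frozen series to see whether pellet size or amylase changed first, and sequence confirmed low isolates alongside the ancestor and a normal line. Check amyR, creA and read depth across the nearly identical amylase gene copies.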